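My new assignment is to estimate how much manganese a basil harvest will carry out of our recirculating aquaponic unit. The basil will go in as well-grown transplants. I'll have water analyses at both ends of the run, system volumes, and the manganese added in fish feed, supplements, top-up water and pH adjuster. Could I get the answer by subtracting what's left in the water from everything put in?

That subtraction tells me the most the basil could have gained from those inputs. In closed, aerated deep-water lettuce, about half the manganese supplied is recovered from neither plants nor water. That fraction doesn't automatically carry over to basil with fish, but a similar gap would have me claiming twice the real uptake. With systems ranging from no gap to more than half, I can't just divide by two either.

So I need whole plants at transplanting and at harvest. I'll split a few into young leaves, older leaves, stems, roots and any flowers, dry them at 80 °C until the mass stops changing, and have each part analyzed alongside a reference material. Dry mass times concentration, summed and scaled to the bed, gives the content. Final content minus initial content is what the crop took from our unit, and I'll pull the plants with their roots so all of it leaves.

The water calculation can stay in my notes as an upper limit. I'll reserve extra transplants now and book the tissue analysis.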